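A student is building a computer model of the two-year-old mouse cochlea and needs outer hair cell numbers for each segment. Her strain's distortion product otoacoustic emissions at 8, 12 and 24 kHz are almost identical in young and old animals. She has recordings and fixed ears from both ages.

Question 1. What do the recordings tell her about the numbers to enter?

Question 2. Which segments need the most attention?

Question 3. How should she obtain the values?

Answer 1. The usual choice is to enter youthful numbers, but stable emissions can conceal extensive loss. She could overstate local survival two- to fourfold. That range comes from males of one strain and cannot serve as a correction factor.

Answer 2. Apical and middle segments need particular care, because they can be depleted while the base stays nearly complete.

Answer 3. She should count outer hair cells per 100 micrometers, from apex to base, in whole mounts labeled with phalloidin and anti-myosin VI. Each segment's percent survival is 100 × old density / mean young density there.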